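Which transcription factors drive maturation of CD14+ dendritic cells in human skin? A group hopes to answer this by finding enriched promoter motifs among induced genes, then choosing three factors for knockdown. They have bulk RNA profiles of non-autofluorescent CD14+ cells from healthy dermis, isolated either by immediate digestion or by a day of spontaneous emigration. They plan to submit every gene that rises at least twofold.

The motif search inherits whatever produced the gene list, so derive the fold change first.

Let a gene's abundance be a in fresh CD1c+ dendritic cells, b in their migrated counterparts and m in CD1c− macrophages. If macrophages contribute a share f of digest RNA, the digest reads (1 − f)a + fm. Essentially only the dendritic subset emigrates, giving

observed ratio = b/[(1 − f)a + fm].

For an unchanged dendritic-specific gene, b = a and m = 0, leaving 1/(1 − f). At f = 0.5, it reaches the twofold cutoff without any induction. The chosen factors could therefore govern subset identity instead of maturation.

Recovering b/a across genes requires f = 0. Sort CD14+CD1c+ cells from both preparations, including dim positives judged against fluorescence-minus-one controls, and rebuild the list before searching for motifs. Profile fresh CD14+CD1c− cells separately to recognize contamination. The corrected ratio still includes digestion and culture effects.

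The premises have thin support, and results elsewhere conflict. Check that CD1c− cells persist in spent dermis and remain CD1c− after 24 hours of culture alone.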